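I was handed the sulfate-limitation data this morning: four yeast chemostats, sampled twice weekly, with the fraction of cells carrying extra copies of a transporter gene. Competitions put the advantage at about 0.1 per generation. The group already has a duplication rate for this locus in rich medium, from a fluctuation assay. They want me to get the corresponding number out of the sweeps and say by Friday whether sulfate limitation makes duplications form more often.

My answer will be a ratio of rates, so any inflation in mine will look like biology. I would normally use Wright–Fisher with matched effective population size, but on chemostat sweeps this strong it overstates the rate about three- to fivefold, with intervals that miss the truth. That alone could manufacture a limitation effect. The curves and s would still look right, because the rate can absorb timing errors.

So I need to simulate the vessel from inoculation, with sulfate-dependent growth and Poisson divisions, washouts and mutations for the ancestor, duplication and competing mutants. I must ask when they started counting generations.

I'll train a neural posterior estimator on 50,000 simulations from broad log-uniform priors, retrain on a fresh set, and fit each vessel separately, varying my assumptions about competitors.

The bias factor is thinly supported, so I'll measure ours by fitting both models to chemostat simulations with known rates. Any Wright–Fisher rate I quote gets divided by that ratio.

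Even the chemostat estimate is model-dependent. If an excess remains, I'll call it suggestive and propose measuring it directly.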